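Thermal shift screening is meant to identify a protein's ligand by the rise in melting temperature when it binds. The correct compound can give no rise, probably because the protein retained ligand throughout purification. Repeated dialysis may restore the response.

Likewise, a mutation that raises the immune signal IL-18 can go unnoticed in mouse intestine, probably because resident microbes raise it in normal animals too. Germ-free housing can reveal it. In both comparisons, an unplanned input may be hiding the effect.

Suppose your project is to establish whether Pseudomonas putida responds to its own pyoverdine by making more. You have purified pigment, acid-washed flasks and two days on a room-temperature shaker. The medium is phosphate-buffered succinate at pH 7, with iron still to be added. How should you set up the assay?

Your cultures can also furnish the input, obscuring any response. Iron shortage drives their background as microbes drive the mouse's, leaving controls loaded like the protein. Since added pigment delivers iron, it may even seem inhibitory. Cells replace whatever you strip away, so production must be prevented.

Ferric chloride at 2 µM induces synthesis, but fresh ferrous sulfate can repress it for two days without a chelator.

1. Dispense pyoverdine first, at zero and 1 to 10 µM.
2. Promptly add freshly dissolved, filtered ferrous sulfate to 2 µM. Prepare ferric cultures for comparison.
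3. Inoculate lightly and shake for two days.
4. Verify that ferrous controls grow with little pigment. Otherwise, find the lowest repressing iron concentration.
5. Measure supernatant pyoverdine and subtract the dose.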